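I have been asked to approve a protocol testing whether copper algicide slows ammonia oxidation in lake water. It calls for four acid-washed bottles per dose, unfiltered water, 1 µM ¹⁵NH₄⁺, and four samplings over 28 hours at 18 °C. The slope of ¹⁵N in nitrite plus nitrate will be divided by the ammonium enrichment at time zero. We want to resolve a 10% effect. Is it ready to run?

One number is measured at the outset and then trusted for 28 hours. Whenever I pin down something uncertain, its error has to surface in whatever I solve for, often without spoiling the fit. I remember this from pollutant uptake by plastics: force a simple curve through zero, and the early burst of uptake inflates the rate constant, sometimes enough to reverse the ranking of two materials.

My pinned quantity is the enrichment. The community releases unlabelled ammonium, so the real enrichment falls and my rates come out low. If copper-damaged algae increase that release, the treated bottles will look inhibited even with untouched nitrifiers. I can't tell beforehand whether they will. Nor would I notice afterwards, since enrichment can halve while r² stays near 0.99, and the replicates would all err together.

So it isn't ready. A 10–15% decrease calculated this way would not establish inhibition. I'll measure ammonium enrichment at all four samplings and divide by its time average. For each dose I'll also add bottles with 1 µM ¹⁵NO₂⁻ and 1 µM unlabelled ammonium, giving the original bottles matching unlabelled nitrite. Dilution of the nitrite label will provide a separate estimate against which to test any copper effect.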